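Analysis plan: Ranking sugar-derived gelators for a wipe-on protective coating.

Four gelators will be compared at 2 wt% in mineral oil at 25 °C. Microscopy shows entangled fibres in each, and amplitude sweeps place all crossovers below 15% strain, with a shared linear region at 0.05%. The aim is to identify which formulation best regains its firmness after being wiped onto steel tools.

Conventional testing at 100% strain could flatter every candidate, because a fibre network can yield there and heal, yet scarcely recover from the much larger strains of wiping. We will therefore not equate G″ exceeding G′ with destruction.

Each gel will undergo 3-minute pulses at 100%, 200% and onward to 700%, each followed by 30 minutes at 0.05%. Recovery will be the percentage of undisturbed G′ regained. Fresh specimens at 100% and 700%, identically timed, will separate amplitude from shear history. The 700% value will lead the ranking, once slip and edge fracture are excluded.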